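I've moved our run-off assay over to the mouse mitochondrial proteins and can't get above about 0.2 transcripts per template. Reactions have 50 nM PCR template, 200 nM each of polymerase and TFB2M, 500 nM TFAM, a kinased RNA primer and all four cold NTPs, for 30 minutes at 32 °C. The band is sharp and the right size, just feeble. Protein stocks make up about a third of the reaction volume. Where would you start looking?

I'd start with salt carried in by the proteins. At a third of the volume, stocks containing 300 mM NaCl contribute 100 mM, enough to inhibit initiation. Test these on one gel:

1. Total the salt and compare your current mix with roughly 25 and 50 mM final, using concentrated or freshly desalted stocks. Keep polymerase salty until assembly, since it can precipitate.
2. Titrate TFAM at 50, 100, 250 and 500 nM, because ten per template can repress transcription, especially on short DNA.
3. Raise the primer fivefold at constant specific activity and lower ATP to 50 µM, since ATP initiation makes invisible, unlabeled transcripts. A lane with alpha-32P UTP and no primer reveals total synthesis.

If nothing helps, check that promoter and primer both match mouse, then titrate polymerase and TFB2M separately. If your primer isn't the +1 to +3 trinucleotide, compare the two. A dinucleotide or a +2 to +4 trimer primes the human light-strand promoter poorly, though mouse may differ.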